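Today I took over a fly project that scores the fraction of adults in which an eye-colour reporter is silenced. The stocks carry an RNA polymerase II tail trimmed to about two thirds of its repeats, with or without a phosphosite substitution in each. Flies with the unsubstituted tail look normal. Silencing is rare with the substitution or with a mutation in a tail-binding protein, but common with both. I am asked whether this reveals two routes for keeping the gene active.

Most people would first test the double against the singles and call the excess two pathways. But my flies carry a third mutation, the missing repeats, which could make one pathway look like two despite normal controls. Checking the substitution alone at full length could miss that too. I need a fully substituted, native-length tail at the endogenous locus, with and without the partner mutation, alongside matching unsubstituted controls. If that double resembles the stronger single, I will favour one pathway. The precedent is narrow and comes from yeast, so I will let these crosses decide.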